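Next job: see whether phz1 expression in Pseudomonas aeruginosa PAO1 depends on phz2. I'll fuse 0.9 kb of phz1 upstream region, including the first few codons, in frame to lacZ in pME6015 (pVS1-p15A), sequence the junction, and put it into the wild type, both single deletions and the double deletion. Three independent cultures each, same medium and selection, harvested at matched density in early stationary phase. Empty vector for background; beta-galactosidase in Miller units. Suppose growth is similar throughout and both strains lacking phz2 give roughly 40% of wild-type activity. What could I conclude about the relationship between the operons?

The same fusion is compared across strains at matched density and growth phase, so the question is whether anything besides phz1 expression changes with the loss of phz2. A plasmid present in several copies could titrate a regulator and behave differently from the chromosomal locus. However, the pVS1 replicon is stable and low in copy number, and every strain carries the same extra promoters. Titration would more probably blunt a response than create one. For dosage alone to explain the result, copy number would have to fall about 2.5-fold specifically in both strains lacking phz2, which is unlikely with similar growth and identical selection.

Pigment is another difference that need not cancel, since phenazines can contribute absorbance in a Miller assay. That contribution should be small beside a 60% loss of a reasonable signal, and assaying pelleted, resuspended cells with each strain's empty-vector background removes it.

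The supported conclusion is that phz2 is needed for full phz1 expression under these conditions, raising it about 2.5-fold, while substantial expression persists without it. The similar values in the phz2 and double deletions show that the effect does not require an intact phz1 operon, and that losing phz1 causes no further drop once phz2 is absent. Signalling by phenazines made through phz2 is plausible, but would need a phenazine add-back to test. Because the fusion is translational, it does not distinguish transcriptional from post-transcriptional control, and it does not show whether phz1 regulates phz2 in return.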